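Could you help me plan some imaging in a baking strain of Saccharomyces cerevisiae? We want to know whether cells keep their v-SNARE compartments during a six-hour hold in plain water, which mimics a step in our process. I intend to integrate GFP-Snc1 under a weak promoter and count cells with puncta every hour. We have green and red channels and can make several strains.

Please build a GFP-Snc2 strain as well. In BY4741 derivatives with SED5 promoter fusions, GFP-Snc1 turns diffuse in nearly every cell in acetate, while GFP-Snc2 holds on to a few bright, enlarged puncta. That is known for roughly the first two hours. Your strain, medium and duration differ, so it is a reason to check that Snc1 is not hiding surviving compartments from you.

Tag each protein at its N-terminus with one GFP, at its own locus, using the same weak promoter. Add Drs2-3xmCherry to both strains as a trans-Golgi marker. Image them with identical settings during growth, within 45 minutes of entering water, and at your hourly points. Count cells with foci in each channel, then check that green and red overlap.

Snc2 puncta alongside diffuse Snc1 would mean that Snc2-bearing compartments remain. Should both fusions lose their foci, check their levels by immunoblot before declaring the compartments gone. Plan on Snc2 as your main reporter, and make the paired comparison your first run.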